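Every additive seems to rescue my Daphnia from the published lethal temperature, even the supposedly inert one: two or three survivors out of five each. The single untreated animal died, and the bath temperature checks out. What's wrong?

Most likely nothing is rescuing them: the published temperature probably kills only about half of your animals. If survival is around 50% regardless of treatment, a single untreated Daphnia dies half the time, so that death tells you very little. Heat tolerance shifts with clone, age, rearing temperature and exposure time, and the published figure may itself be a median lethal temperature or rest on very few animals, so check how many were tested.

Two other causes are worth checking:

- The treated animals may have received less heat, because additions increased the volume or cooled it, or the lone control sat in a smaller vessel. Match vessels and volumes, and start timing when a probe inside a dummy vessel reaches temperature.
- The additives may share something protective, such as a solvent or salts. A vehicle control will reveal that.

Next, run just untreated, vehicle and inert additive groups, with four to six vessels of five animals each. Use animals of the same age, randomize bath positions and keep an unheated group. Score blind after 24 hours of recovery, checking for a heartbeat, since stunned animals can look dead.

If untreated animals survive equally well, test 1 °C steps or longer exposures until only 10 to 20% survive, then retest the additives there against an equally large untreated group in the same run. If only the untreated animals die, investigate the vehicle and make your stocks in culture medium where possible.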